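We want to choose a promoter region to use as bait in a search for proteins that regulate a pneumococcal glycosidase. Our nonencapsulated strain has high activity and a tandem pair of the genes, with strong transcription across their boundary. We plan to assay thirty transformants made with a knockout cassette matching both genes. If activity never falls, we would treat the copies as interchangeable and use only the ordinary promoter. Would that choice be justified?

Let p be the probability that a recovered single-insertion clone has its second copy disrupted. Among n independent clones, the chance of having no such mutant is (1 − p)^n. With p = 0.5 and n = 30, that is about one in a billion, which makes the plan look safe.

However, p depends on both integration and colony formation, and matching sequences do not fix it at one half. At the pneumococcal patA duplication, every transformant can have a first-copy insertion, for unknown reasons, with the phenotype intact. As p approaches zero, (1 − p)^30 approaches one. Unchanged activity is then expected even if the second copy does nearly all the work, and your bait could omit the sequence that matters.

You must therefore find out which classes you have. Run copy-specific and junction PCRs on about twelve clones from several transformations, alongside the parent, and reject double insertions and junction losses. If both knockouts appear, let their activities guide the choice. If only first-copy knockouts appear, compare promoterless, native-promoter and junction-plus-promoter GFP reporters, and include the junction in your bait if it raises expression.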